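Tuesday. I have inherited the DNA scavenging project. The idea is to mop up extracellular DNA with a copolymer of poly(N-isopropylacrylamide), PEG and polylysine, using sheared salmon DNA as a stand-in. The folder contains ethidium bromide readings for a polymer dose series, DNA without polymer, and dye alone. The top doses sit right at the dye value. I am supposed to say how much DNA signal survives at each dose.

If I rushed, I would write "none" beside the top doses, and I could be hiding plenty of accessible DNA. These copolymers can quench roughly a quarter of ethidium's fluorescence with no DNA around, so my real floor may lie below the dye reading.

How much could that matter? Suppose dye alone (B) were 300, free DNA with dye (D) 900, and my sample (S) 300. Losing a quarter puts polymer plus dye (P) at 225. Then 100 × (S − P)/(D − B) gives 12.5% where I would have written zero.

I cannot simply borrow that quarter, because the evidence for it is slim and my buffer may behave differently. I need a fresh plate with all the original conditions, plus a DNA-free partner for every dose, identical in polymer concentration, dye, buffer, timing and temperature. Each partner supplies its own P.

Today I can offer only a provisional range. Even the corrected figure will be an approximate measure of dye accessibility, so I will also run a retardation gel to confirm binding.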